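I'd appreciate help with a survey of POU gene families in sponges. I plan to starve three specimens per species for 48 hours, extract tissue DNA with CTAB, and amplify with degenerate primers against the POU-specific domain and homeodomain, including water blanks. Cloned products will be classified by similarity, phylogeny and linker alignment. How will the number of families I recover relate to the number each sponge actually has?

The count could be inflated by foreign sequences or reduced by failed amplification. Foreign DNA deserves consideration because starvation clears food but does not evict residents, and water blanks cannot reveal organisms inside the tissue. However, POU genes are specific to animals, so the abundant bacteria, archaea and algae are not credible sources. A resident worm or crustacean could contribute one, but to add a false family its sequence would have to pass as a sponge gene in both the phylogeny and the linker alignment. Recurrence across specimens and grouping with other sponge sequences make that unlikely. An isolated clone closely matching a bilaterian gene should be set aside.

Losses are much harder to exclude. Degenerate primers amplify divergent families unequally, and a few mismatches near a 3′ end can remove one altogether. Because the template is genomic DNA, an intron can also interrupt a primer site or lengthen the product enough for it to be lost during PCR, band selection or cloning. Introns occur within the POU-encoding region in several classes. With only a few families expected, one such failure changes the count substantially, and it would recur in all three specimens.

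The number recovered should therefore be read as a minimum for each sponge, equal to or below the true number, once alleles and PCR variants are grouped together. Recovered families with sponge affinities are good evidence of presence, whereas missing families do not establish loss. Additional primer pairs, cloning of larger bands, and comparison with cDNA or genome assemblies would show how complete the survey is.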